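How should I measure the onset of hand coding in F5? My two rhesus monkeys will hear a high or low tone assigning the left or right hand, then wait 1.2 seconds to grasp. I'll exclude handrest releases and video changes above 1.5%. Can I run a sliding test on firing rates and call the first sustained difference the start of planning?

**Best answer:** First find out whether the hands themselves already reveal the instruction. Even at a cutoff like yours, residual motion can predict the hand on roughly three quarters of trials. Don't assume yours will, since the known case is one monkey and not all show it. Informative motion can accompany a brief wave of tuning just after the tone, exactly where it would set your onset. Movement is only one possible cause, as a real cue response could look alike.

Record motion continuously and take its baseline before the tone. Using accepted trials, run a cross-validated linear classifier through cue and delay for each monkey, and test it against shuffled labels. Also see whether early tuning occurs in a monkey whose motion tells you nothing.

If motion stays at shuffled performance, use your planned latency. Otherwise, recalculate it in motion-matched trials and same-sized random subsets. When only matching eliminates the early tuning, call that portion movement-linked and report the surviving onset as that of a candidate cue or selection signal.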